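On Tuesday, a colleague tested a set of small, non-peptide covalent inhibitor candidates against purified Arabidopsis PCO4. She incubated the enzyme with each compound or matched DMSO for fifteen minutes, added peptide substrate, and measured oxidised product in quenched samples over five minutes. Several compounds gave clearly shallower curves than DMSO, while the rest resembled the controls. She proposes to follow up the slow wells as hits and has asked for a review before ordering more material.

Keep the preincubation, and score each compound against the DMSO control that waited equally long. Covalent inhibition develops over time, so the wait gives these candidates a fair chance to act.

Preincubation can mislead when the candidates are unreactive mimics of PCO4's peptide substrate. Those can leave the enzyme several times more active, apparently by binding as substrate does without turning over, and they should be screened by adding them together with substrate. Her compounds are small, non-peptide molecules intended to react with the protein. That concern gives no reason to redesign her screen, and dropping the wait could lose real hits.

She can finish the work in the ordinary way:

1. Plot product against time for every well and fit the initial linear portion. Late points from wells that are running short of substrate would understate their rates.
2. Divide each compound's rate by the mean DMSO rate from the same plate. Percent inhibition is 100 × (1 − that ratio).
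3. Select compounds whose decrease exceeds the scatter among control wells, and repeat them from fresh stocks.
4. Compare the DMSO rate with that of freshly diluted enzyme to make sure that adequate activity survives the wait.
5. Run a dilution series of each confirmed hit, keeping the solvent concentration, addition order and fifteen-minute incubation constant. State the incubation time beside every IC50, because the apparent potency of a covalent inhibitor depends on it.
6. For the best compounds, vary the incubation time and look for an adduct by intact-protein mass spectrometry. Inhibition that deepens with time, together with the expected mass increase, would support the intended mechanism.

Her reading of the slow wells as provisional inhibitors is sound, and she can order more of those that repeat.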